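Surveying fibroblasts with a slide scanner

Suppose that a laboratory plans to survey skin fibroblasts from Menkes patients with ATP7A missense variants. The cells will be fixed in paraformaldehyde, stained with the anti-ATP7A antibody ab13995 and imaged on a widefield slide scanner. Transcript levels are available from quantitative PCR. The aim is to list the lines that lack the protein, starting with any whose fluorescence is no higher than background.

A line at background needs a Western blot before it joins that list. Roughly a third of unstained missense lines give a normal band, so the scanner alone will overcount protein loss. Transcript levels cannot decide the matter, since normal amounts of mRNA occur both with and without detectable protein.

Run each unstained line beside healthy and ATP7A-deleted fibroblasts, which show what a normal band and true absence look like. List a line as lacking detectable protein only if its band is missing too. If its band is normal, record "protein present, location unresolved".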